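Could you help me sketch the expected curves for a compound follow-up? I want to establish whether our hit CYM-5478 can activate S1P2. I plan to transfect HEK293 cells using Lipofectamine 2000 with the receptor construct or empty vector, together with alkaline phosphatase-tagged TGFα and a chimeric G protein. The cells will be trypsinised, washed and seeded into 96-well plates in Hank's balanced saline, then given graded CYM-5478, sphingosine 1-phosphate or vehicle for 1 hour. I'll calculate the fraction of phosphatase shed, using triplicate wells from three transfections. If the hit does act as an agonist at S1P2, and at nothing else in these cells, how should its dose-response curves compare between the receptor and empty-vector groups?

The shed fraction reports G protein signalling through to ADAM17 cleavage of the tagged TGFα, so any receptor that engages this pathway can contribute. HEK293 cells have endogenous S1P receptors, probably including some S1P2, and your empty-vector cells also receive the reporter and chimeric G protein. Even a perfectly selective agonist could therefore give some response in that group. To erase the difference, though, native S1P2 would have to drive shedding nearly as well as the transfected receptor. That is unlikely, because transient expression usually supplies far more receptor, largely in the same cells that carry the reporter.

That abundance raises another concern: spare receptors can make a weak partial agonist look potent and fully effective. This could shift the EC50 substantially and limits what you can say about native tissue. However, it amplifies activation that the compound really produces, so it does not undermine your question of whether CYM-5478 can activate S1P2. Any ligand-independent activity from overexpression will appear in the vehicle wells, which you should subtract separately for each group.

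Plot vehicle-subtracted percentage shedding against log concentration. For CYM-5478 in receptor-transfected cells, draw a rising sigmoid that reaches a clear plateau, provided your range extends high enough. For empty vector, draw a line near zero, allowing for a small rise at higher concentrations from native S1P2. Sphingosine 1-phosphate should also give a strong sigmoid in receptor-transfected cells, but may produce more empty-vector response than your hit because it activates the other endogenous S1P receptors too. The hit's plateau may match or fall below that of sphingosine 1-phosphate, and its EC50 cannot be predicted from agonism alone. A clear, dose-dependent excess of shedding in receptor cells over empty vector is the expected result and would establish that CYM-5478 can activate S1P2.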